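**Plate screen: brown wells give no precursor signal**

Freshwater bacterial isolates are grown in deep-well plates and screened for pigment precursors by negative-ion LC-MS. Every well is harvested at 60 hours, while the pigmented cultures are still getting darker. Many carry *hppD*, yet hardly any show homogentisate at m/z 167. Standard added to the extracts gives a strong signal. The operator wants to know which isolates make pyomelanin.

The wells were already brown at their shared harvest time. Continued darkening does not show that free homogentisate remains, since its oxidation products probably go on building colour after it has gone. Half a day's delay can cost most of the signal.

Regrow the plate, inspect it every few hours, and harvest each well individually at its earliest tint. Spin out the cells, add 100 µL of glacial acetic acid per mL, spin again and freeze. The window is poorly characterized across species, so take a time course spanning onset before scoring any isolate negative.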